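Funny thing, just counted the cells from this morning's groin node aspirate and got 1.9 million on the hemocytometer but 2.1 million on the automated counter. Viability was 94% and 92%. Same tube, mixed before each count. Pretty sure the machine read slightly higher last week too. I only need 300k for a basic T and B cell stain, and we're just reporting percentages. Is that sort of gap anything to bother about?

No, that's good agreement. The counts differ by about 10%, and a hemocytometer count of 100 to 200 cells carries roughly 7 to 10% random error on its own. Viabilities of 94% and 92% are effectively the same, and both are healthy for a node aspirate.

The machine may well read slightly high, since counters can include a little debris or a few red cells, but two occasions aren't enough to tell. It wouldn't affect your percentages anyway, because those come from the cells you gate on the cytometer, and a normal antibody stain easily tolerates a 10% difference in cell number.

Call it 2 million and take 15% of the well-mixed suspension for your 300k. Whichever count is closer, you'll have about 285,000 to 315,000 cells in the tube, which is ample for T and B cell frequencies. That leaves around 1.7 million for an unstained control, any FMOs and a repeat if you need one.

For future samples, use whichever counting method is more convenient and stick with it so your recorded yields are comparable. I'd only look into a gap that was repeatedly above about 20 to 30%, starting with the counter's size gate. Today there's no need to recount, so keep the cells cold and go ahead with the stain.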